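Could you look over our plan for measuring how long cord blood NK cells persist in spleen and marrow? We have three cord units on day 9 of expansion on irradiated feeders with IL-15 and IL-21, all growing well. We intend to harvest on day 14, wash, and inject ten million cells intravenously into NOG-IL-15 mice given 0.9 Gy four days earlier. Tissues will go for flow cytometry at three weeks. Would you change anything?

Give the cells two to four days without cytokines before you inject them. On day 14, wash and reseed them at about one million per mL in RPMI with 10% serum, adding no cytokines at any feed. Start with 48 hours, which puts irradiation on day 12 and injection on day 16. Grow extra cells to cover losses.

Your harvest wash would remove the cytokines but leave the cells highly activated. Such cells can release IFN-γ and cause weight loss within two days, sometimes drastically in irradiated mice. Resting can prevent this, and the host's IL-15 then sustains the cells.

Stain before and after the rest. CD69 should drop while viability, CD16, NKp46 and NKG2D hold.

The evidence for resting is limited and may not extend to cord blood, so pilot each unit in irradiated mice. Weigh them beforehand and daily under your approved humane endpoints. You want steady weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells at three weeks. If activation or weight loss persists, rest for four days or change units.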